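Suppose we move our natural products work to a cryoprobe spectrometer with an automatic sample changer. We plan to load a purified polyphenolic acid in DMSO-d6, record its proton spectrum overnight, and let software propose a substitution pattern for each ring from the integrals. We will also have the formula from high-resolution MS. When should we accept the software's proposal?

Only after counting. Subtract OH and COOH hydrogens from the formula and compare the remainder with your C–H integrals. Salvianolic acid O shows why: one aromatic and one oxymethine proton are invisible in DMSO-d6, then appear as broad singlets with D2O. Software could mistake that absent ring proton for a substituent, and our acid might set the same trap. Whether or not broadening is what hides them, the remedy is identical. If our count is short, we add a few microlitres of D2O to that tube, rerun it unchanged, and recount, broad peaks included, before accepting any ring.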